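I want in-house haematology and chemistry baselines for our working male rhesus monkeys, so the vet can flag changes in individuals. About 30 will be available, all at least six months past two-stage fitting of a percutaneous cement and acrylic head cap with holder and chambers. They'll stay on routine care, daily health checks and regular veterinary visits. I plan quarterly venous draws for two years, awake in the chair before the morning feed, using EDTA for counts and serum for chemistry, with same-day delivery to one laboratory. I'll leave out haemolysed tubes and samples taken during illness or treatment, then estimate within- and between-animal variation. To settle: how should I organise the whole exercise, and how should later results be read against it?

Every animal has a permanent skin margin around its cap, and such margins are commonly colonised and sometimes locally inflamed. To spoil these baselines, that would have to cause substantial systemic inflammation that went unnoticed across many draws. That is unlikely in animals well past surgery, checked daily and excluded when ill or treated. Any small, steady effect is part of the usual state of the very monkeys that the vet will monitor, so they are the right reference population. I'll go ahead and label the values as those of clinically well, implanted males sampled awake.

Eight draws from 30 animals give up to 240 samples. I'll keep the time of day, chair routine, vein and time to serum separation consistent, and record age, weight, fluid schedule and reasons for exclusion. Excluded draws can be replaced after recovery. The laboratory should supply its analytical imprecision and tell us of method changes.

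For each analyte, I'll log-transform if needed and fit a mixed model with monkey as a random effect to separate between-animal from within-animal variation. The latter will already include analytical error. Each monkey gets a chart centred on its own mean, with limits based on the pooled within-animal standard deviation. With eight baseline draws, about 2.1 standard deviations either side gives a 95% prediction interval. Colony ranges will be approximate, since they rest on 30 animals, and will mainly serve newcomers.

Later results should be read first against the animal's own limits. Between two successive draws, a change above about 2.8 within-animal standard deviations also merits a flag, even inside the colony range. A 20-analyte panel will average about one chance flag, so a mild, isolated one calls for a repeat. Large, persistent or related changes, or any accompanied by clinical signs, go to the vet promptly.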